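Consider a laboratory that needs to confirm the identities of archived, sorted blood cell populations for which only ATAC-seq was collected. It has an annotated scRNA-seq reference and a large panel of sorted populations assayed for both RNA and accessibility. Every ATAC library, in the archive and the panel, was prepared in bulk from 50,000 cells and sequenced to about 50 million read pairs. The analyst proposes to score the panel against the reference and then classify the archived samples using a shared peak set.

A hasty annotation built on gene-level totals would discard distal enhancers, which are among the best markers of blood cell identity, to cure a problem these samples do not have.

The temptation comes from single-cell work. When labels pass through a paired dataset to individual ATAC cells, gene activity scores can be more accurate than peaks. The probable reason is that most open sites go unobserved in any one cell, so aggregation repays the detail it sacrifices. Here, however, each profile already pools tens of thousands of cells at substantial depth. Accessible peaks are well covered, and a low count carries real information.

The analyst should proceed as proposed. Count fragments in the same peaks for every library, then normalize and log-transform the counts consistently. Derive continuous cell type scores for the panel from its RNA, and fit a model such as partial least squares to predict those scores from peaks. After checking it on withheld panel donors, apply it to the archive and assign each sample its highest-scoring type.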